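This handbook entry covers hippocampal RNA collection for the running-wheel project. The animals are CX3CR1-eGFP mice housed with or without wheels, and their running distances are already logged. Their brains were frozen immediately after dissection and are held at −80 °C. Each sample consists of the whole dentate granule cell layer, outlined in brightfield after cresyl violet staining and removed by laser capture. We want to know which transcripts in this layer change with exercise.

Most people would start with ordinary fresh-frozen sections and a quick stain, and that is correct here. Plain freezing causes trouble when cells must be found by soluble eGFP, which usually looks faint afterwards. Such projects call for sucrose perfusion and an overnight sucrose soak before freezing, without fixative. Here the outline comes from cresyl violet, so the reporter's brightness has no bearing on the result.

1. Cut cryosections with a clean blade and keep the slides frozen, because thawing lets tissue RNases work.
2. Transfer slides directly into cold 70% ethanol, which limits RNase activity.
3. Stain briefly with cresyl violet made up in ethanol, since long aqueous steps degrade RNA.
4. Dehydrate through graded ethanol and xylene, then dry fully, because moisture hinders tissue pickup.
5. Capture the densely stained layer at matched hippocampal levels, so that anatomical differences do not mimic an exercise effect.
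6. Lyse promptly and freeze the lysate to protect the RNA.
7. Measure RNA integrity in leftover tissue, so that degraded samples are caught before library preparation.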